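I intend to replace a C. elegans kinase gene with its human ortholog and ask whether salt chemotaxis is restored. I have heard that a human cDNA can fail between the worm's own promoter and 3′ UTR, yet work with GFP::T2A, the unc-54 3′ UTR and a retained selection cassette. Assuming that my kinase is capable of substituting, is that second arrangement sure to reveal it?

Build that entire arrangement behind the native promoter and test the reference kinase before any variants, because success is not guaranteed. The reasoning runs as follows.

1. A plate's index is (A−B)/(A+B), with A animals at salt and B at the control. It reflects both what the protein can do and how the locus supplies it.

2. A null-like index therefore cannot, by itself, show that the protein is incapable. Correct DNA and full-length mRNA do not establish an adequate protein supply.

3. Human PTEN at daf-18 can fail in the first arrangement and rescue at least partly in the second. The cDNA and locus are the same, so layout matters.

4. Several elements change together, so none can be given the credit. This is why you copy them all.

5. Extending the benefit from PTEN to your kinase is the assumed step.

Check that assumption against wild type and a matched null on one day, with plates as replicates, and make clear reference rescue your condition for continuing.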